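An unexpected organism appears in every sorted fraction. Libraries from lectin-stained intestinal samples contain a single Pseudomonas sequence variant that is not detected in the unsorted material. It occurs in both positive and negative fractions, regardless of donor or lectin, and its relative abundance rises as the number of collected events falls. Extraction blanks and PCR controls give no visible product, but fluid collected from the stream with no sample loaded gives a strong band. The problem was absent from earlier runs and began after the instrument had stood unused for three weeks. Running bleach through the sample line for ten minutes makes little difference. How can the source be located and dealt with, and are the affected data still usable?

The likeliest source is a Pseudomonas biofilm that grew in the sheath system during the shutdown. Sample-line bleach never reaches the tank, filter or upstream tubing, and the clean blanks argue against reagents.

To locate it, collect equal volumes from the sheath stock, rinse water, tank, filter outlet and stream. Compare them by 16S qPCR and plate on R2A at room temperature for up to a week. The first positive point marks the upstream source. Sequence the stream product to confirm that it matches.

Discard the sheath, scrub and autoclave the tank if permitted, and run the manufacturer's full fluidics decontamination, typically with 10% household bleach followed by thorough sterile water rinses. Fit a new sheath filter afterwards. Retest immediately and several days later by qPCR, since dead cells still contribute DNA. If the signal returns, have the tubing replaced. In future, collect a stream blank with every sort and use the long-term shutdown procedure before idle periods.

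The data are probably usable, because this is one identifiable variant absent from the inputs. Remove that variant and any others clearly attributable to the stream, renormalise, and recalculate enrichment. Report the removal and check that conclusions hold without the worst samples. Repeat sorts that retain too few reads, and any used for culture or functional assays.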